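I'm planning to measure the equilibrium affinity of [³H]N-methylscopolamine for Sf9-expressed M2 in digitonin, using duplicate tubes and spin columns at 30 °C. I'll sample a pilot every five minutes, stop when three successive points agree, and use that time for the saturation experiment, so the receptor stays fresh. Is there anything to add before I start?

Your rule treats a brief lack of change as the end of change. But any quantity that rises quickly and falls slowly is also flat at its turning point, and a short observation cannot tell the summit from the destination.

Your three matching points would probably straddle such a summit. You would then build the assay around the moment of greatest excess binding, and overstate affinity, site number or both.

With this preparation, binding peaks at about 20 minutes across concentrations. It then falls substantially, apparently through redistribution to lower affinity, and stays constant from 9 to 21 hours. That lasting plateau argues against simple loss of freshness, and an off-rate measurement would not alert you to the delay.

Keep your early samples, but add 3, 6, 9, 15 and 21 hours, at concentrations below, near and above 10 nM. Once the late points agree, give the saturation experiment about 15 hours.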